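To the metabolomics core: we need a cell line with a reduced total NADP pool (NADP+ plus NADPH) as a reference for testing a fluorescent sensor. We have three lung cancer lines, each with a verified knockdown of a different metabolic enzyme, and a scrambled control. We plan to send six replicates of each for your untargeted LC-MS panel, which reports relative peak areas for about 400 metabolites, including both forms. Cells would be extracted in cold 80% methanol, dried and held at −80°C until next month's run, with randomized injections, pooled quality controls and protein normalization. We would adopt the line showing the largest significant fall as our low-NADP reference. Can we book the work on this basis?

Your choice depends on the sum of two compounds, so the question is whether our panel can supply that sum. Untargeted profiling is built to compare each metabolite with itself across samples. That works when the compound survives handling consistently, and it never requires one compound's peak area to be equivalent to another's.

Instrument drift should be covered by your randomization and pooled controls. Six replicates are reasonable for a large change, and protein normalization is adequate unless the lines differ greatly in protein content per cell volume. None of these would stop the booking.

The chemistry is more troubling. NADPH is known to be labile, and it can oxidize or decompose during extraction, drying and storage. You might expect oxidation to be harmless because it produces NADP+, leaving the total intact. However, the two forms give different signals per mole, so adding their areas does not recover that total, and material that decomposes leaves both peaks altogether.

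Would identical handling cancel this out? It could if every line started with the same proportion of NADPH, but metabolic knockdowns may well alter that proportion. A line with a normal pool, shifted toward the form we recover or detect less efficiently, would appear depleted. All six replicates could agree, and the pooled controls would look fine because they are made from the same extracts. Even a fall in both peaks would be only suggestive, and would not reliably rank the lines. You could end up judging a good sensor against a false reference.

I am confident that the panel cannot establish the total, although I cannot say that it would pick the wrong line. Please don't book it for this purpose. Instead, measure all four lines with an enzymatic cycling assay for total NADP, using fresh lysates on the same day and a standard curve. Spike parallel samples with known NADP+ or NADPH at lysis to confirm that both are recovered equally. Adopt the line with the largest reproducible fall in picomoles per milligram of protein, accepting that none may qualify.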